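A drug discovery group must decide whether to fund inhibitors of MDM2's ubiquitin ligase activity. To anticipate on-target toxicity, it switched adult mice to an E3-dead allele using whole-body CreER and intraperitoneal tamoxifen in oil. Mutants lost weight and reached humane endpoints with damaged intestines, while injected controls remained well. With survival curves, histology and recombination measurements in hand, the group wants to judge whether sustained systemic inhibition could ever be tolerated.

The funding decision depends on the harm caused by ligase loss itself, so begin with what each group experiences.

Let G be harm from the switched genotype, P harm from the procedure, and I the extra harm when they coincide. Controls experience P. Mutants experience G + P + I. Their difference is therefore G + I, however many controls are added.

Reading that difference as G assumes I is negligible. Here I can dominate. The allele lets p53 build up, and the abdominal bolus probably stresses the intestine just as it becomes sensitive. A tolerable target could be abandoned because of its induction procedure.

To approach G, reduce I while holding dose and recombination constant. Subcutaneous injection can do this, which leads to the following procedure.

1. With the route approved, start a small pilot of mutants and Cre-positive wild-type littermates, including both sexes.
2. Match doses between routes. Mice over 20 g receive 3 mg, followed by 2 mg daily for three days. Dividing by a 20 mg/mL stock gives 150 µL and 100 µL. Vary the site on the back, check for leakage and weigh daily.
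3. Verify that G is still present through allele-specific PCR, p53 accumulation and preferably a reporter. Conditional Mdm2 deletion mice, if available, should still lose weight by about day 4.
4. Examine tissues 5 and 10 days after dosing begins. Expect gut and spleen p21 to rise and then recede while p53 remains elevated.
5. Measure lipase, ALT and AST, because G may include pancreatic or liver injury despite steady weight.
6. Follow survivors, count male hernias separately and repeat the recombination assay to detect replacement by unswitched cells.

Base the toxicity assessment on the injury that remains. Support for this approach comes from one allele and very little long-term follow-up, so let the pilot confirm it before committing funds.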